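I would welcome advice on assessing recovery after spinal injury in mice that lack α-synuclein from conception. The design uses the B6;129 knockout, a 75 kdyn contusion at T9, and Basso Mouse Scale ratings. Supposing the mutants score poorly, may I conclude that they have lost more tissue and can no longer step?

Neither conclusion follows. After that injury, this line steps worse than controls despite having more surviving axons just above the lesion centre. Examine the tissue directly, and rate undrugged mutants against wild-type littermates, blind, on days 7 and 14. Where a gap appears, give both genotypes SKF-81297, a dopamine receptor agonist, at 1 mg/kg intraperitoneally and rate them again 15 minutes later. Mutant stepping improves temporarily, although why they walk badly remains open. Present tissue survival, unaided walking and drug-assisted stepping as three separate outcomes.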